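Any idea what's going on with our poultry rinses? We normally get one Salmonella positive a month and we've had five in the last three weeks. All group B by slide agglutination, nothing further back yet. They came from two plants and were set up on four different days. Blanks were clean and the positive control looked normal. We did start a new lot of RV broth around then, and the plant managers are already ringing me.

My first suspicion is cross-contamination from your positive control, especially if it's Typhimurium, which is group B. One serogroup across two plants and four days points to something shared, and clean blanks don't exclude occasional splashes. Check the control's serogroup today, because a different group rules it out.

These are the possibilities, in the order I'd pursue them:

1. The control, or a strongly positive sample, is spreading in the lab. Look for a shared analyst, pipette or rack position, particularly at the transfer from pre-enrichment to RV. Swab the pipettes, vortex and incubator or water bath before cleaning. Then replace opened reagents, use filter tips and handle the control last with separate equipment.
2. The positives are real. Group B is common in poultry, and five is a small number. Ask whether the plants share a hatchery, feed mill, growers or sampling supplies, and trace any link.
3. The new RV lot recovers Salmonella better than the old one. Compare them using split pre-enrichments and a low-level spike. Contaminated broth is less likely with clean blanks, provided they went through that lot, but incubate and plate several unopened tubes and use another lot meanwhile.

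The most useful test is urgent sequencing of all five isolates together with your control, so freeze them all now. Serotyping can exclude a match, but can't prove one. Isolates within a few SNPs of the control point strongly to lab contamination. If it's Typhimurium ATCC 14028, though, descendants occasionally occur in livestock and food and can match lab stocks exactly. Resample the plants, and void results only with supporting evidence, such as handling alongside the control, positive swabs or an engineered marker from your strain. If the isolates match only each other, look for a shared source in either the lab or the supply chain. Unrelated strains favour real positives.

Meanwhile, send duplicate fresh rinses to a second lab, ideally one that doesn't use your control strain, so that finding it there would support a real source. A negative retest doesn't cancel the original.

I'd tell the managers: "We have five presumptive group B Salmonella results and are checking their source, including our own process. Please follow your normal procedure for positives until we've finished those checks." Give them a date for the next update.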